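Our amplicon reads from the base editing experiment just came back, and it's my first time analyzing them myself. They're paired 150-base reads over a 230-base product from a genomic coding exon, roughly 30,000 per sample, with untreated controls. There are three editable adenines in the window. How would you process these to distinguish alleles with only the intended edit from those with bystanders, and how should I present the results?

I'd use CRISPResso2, whose allele table shows which edits share a read.

1. Supply paired FASTQs, the amplicon and the guide without its PAM. Trim adapters; your 70-base overlap is ample for merging.

2. Enable base editor output for A to G, require average quality of 30, and set the window center to -10 and size to 10 to cover the protospacer.

3. Group alleles as unedited, intended only, intended plus bystander, bystander only, or indel/other. Divide by all aligned reads.

4. Process untreated controls identically to check background and SNPs, then translate the alleles, since silent bystanders may be acceptable.

Show stacked bars of those classes, editing at each adenine with replicate points, and the top alleles with amino acid changes. Headline the intended-only percentage.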